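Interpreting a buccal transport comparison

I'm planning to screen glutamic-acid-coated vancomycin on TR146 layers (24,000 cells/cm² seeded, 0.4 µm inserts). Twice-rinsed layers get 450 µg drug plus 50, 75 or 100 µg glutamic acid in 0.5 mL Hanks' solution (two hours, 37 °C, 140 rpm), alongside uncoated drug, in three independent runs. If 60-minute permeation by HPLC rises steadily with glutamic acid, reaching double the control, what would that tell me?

If the result misled, the likeliest hidden cause would be injury to the layers, since HPLC cannot distinguish enhanced passage from leakage. Rinsing, shaking and vancomycin exposure are shared with the uncoated control, so they would not themselves produce a graded rise. The injury would have to track glutamic acid.

The doses correspond to about 0.7, 1.0 and 1.4 mM, which is osmotically trivial and well below concentrations expected to harm these epithelial cells quickly. Acidity is the more credible route, because Hanks' solution is weakly buffered. However, the standard recipe contains about 4 mM bicarbonate plus phosphate, so the highest dose should lower the pH only to roughly 6.5. Buccal cells tolerate that for an hour or two. Damage sufficient to double transport is therefore unlikely, and donor pH and electrical resistance before and after exposure would readily confirm this.

The result would most reasonably mean that glutamic acid increases vancomycin permeation across TR146 layers in a dose-dependent way, by about twofold at 100 µg. It would justify taking the formulation forward to excised buccal mucosa, which is a tighter barrier. It would not identify the mechanism or show that coating outperforms simple mixing, since both components dissolve in the donor solution.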